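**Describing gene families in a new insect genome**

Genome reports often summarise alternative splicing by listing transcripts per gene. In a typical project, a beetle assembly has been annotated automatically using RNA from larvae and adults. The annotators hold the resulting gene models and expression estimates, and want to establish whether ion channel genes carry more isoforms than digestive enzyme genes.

The largest count in an annotation may be set by software. Ensembl's release 112 for Atlantic salmon, for example, tops out at ten transcripts per gene, a suspected though unconfirmed cap. Every species and release must be examined afresh.

Make a frequency table from all gene models before selecting families. A tail that dwindles to scattered high values needs no special handling. A wall at a low or round number, often with excess genes against it, should be read as "this number or more". Independent long reads can show whether those genes go beyond it.

Where such a wall exists, simple averaging takes most from the family with the most omitted isoforms and usually understates the contrast. Label the terminal histogram bin as open-ended and give each family's share of it. Exclude its genes from both families and any background before taking means, which then describe only the remainder and are not necessarily less biased. Finally, apply a permutation Wilcoxon test within expression strata, both without these genes and with them tied highest, and disclose any disagreement.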